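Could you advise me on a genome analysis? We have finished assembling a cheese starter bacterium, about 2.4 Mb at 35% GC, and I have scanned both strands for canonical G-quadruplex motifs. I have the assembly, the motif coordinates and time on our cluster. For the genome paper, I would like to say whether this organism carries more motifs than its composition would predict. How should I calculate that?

Get your expected count by shuffling within 1-kb windows. Cut the assembly into non-overlapping windows, shuffle each while preserving its dinucleotides, and rejoin them in order. Make 1,000 such genomes and scan both strands exactly as before.

This choice can decide your answer. At low GC, motifs often sit in G-rich patches a kilobase or more long, where they arise readily by chance. Shuffling the whole chromosome spreads those guanines out, so the expectation drops and an ordinary count looks remarkable. Run that version too, but only for comparison.

For each null, calculate p = (1 + shuffles with at least the observed count)/1,001. Give the raw counts and log2((observed + 0.5)/(null mean + 0.5)). Repeat with 200-bp windows, since 1 kb is not a proven optimum, bearing in mind that small windows can absorb real signal. Also see whether any excess holds when recurring motif sequences count only once.

Claim enrichment in the paper only if the 1-kb test supports it. An excess that disappears there is shared with the surrounding DNA, although the motifs could still have a function.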